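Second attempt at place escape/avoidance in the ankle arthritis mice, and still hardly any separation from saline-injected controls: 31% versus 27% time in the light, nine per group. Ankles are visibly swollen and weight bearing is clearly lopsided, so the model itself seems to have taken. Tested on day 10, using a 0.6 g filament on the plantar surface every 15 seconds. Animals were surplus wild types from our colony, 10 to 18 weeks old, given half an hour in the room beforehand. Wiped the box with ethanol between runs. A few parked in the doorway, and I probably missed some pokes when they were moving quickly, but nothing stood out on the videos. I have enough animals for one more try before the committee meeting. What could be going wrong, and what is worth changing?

My best bet is that 0.6 g on the sole doesn't provoke the sore ankle. In order, I'd check these:

1. The stimulus may be inadequate. Compare withdrawals on your videos. If the groups match, try 1 to 1.4 g or ankle stimulation, choosing something controls mostly ignore.
2. Totals may hide late avoidance. Replot in 5 minute bins, split by sex if you used both. Females may not shift toward the light when males do, diluting the average, though that's uncertain in arthritis.
3. The pairing may be inconsistent. Poke the injected side in the dark and the other in the light, with a fixed doorway rule.
4. Light aversion may dominate. Dim it if mice withdraw but stay put.

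Pilot the stimulus on a few animals of each sex first, then balance age and sex, pooling only if both sexes avoid similarly. If nothing separates the groups, spend the cohort on analgesic reversal of weight bearing.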